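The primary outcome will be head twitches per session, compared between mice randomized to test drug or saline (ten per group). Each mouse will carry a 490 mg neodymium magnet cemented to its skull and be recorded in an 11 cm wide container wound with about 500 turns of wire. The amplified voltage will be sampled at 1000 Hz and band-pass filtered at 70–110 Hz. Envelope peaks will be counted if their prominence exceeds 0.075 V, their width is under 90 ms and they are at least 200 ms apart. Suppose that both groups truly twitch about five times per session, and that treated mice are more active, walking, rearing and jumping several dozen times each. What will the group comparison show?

Equal twitch rates should give about five counts per session in each group. Walking and rearing are mostly too slow to pass the filter. Jumps, however, jolt the magnet at takeoff and landing, producing brief, broadband transients that extend into 70–110 Hz and can meet the amplitude, width and spacing criteria. If only a quarter of roughly 40 jumps registered, treated mice would score 15 against five, and randomization cannot remove an error that the drug causes. We will therefore exclude jump-associated events using synchronized video, scored blind, or a floor piezo sensor. Uncorrected, the comparison will probably show a spurious increase with treatment; corrected, the groups should be similar.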